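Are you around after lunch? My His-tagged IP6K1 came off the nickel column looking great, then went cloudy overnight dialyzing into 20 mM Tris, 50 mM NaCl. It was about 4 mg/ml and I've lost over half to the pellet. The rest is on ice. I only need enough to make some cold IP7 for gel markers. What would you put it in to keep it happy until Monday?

I'd use 20 mM HEPES or Tris at pH 7.5, 300 mM NaCl, 10% glycerol and 1 mM DTT. Low salt at that protein concentration is the likeliest culprit.

Spin it cold for ten minutes, adjust the supernatant from stocks, and keep it at or below 1 mg/ml. Leached nickel can also cause precipitation, so add 0.5 mM EDTA before the DTT, and keep magnesium in excess in your reaction. Snap freeze small aliquots for Monday and store them at minus 80. If it clouds again beforehand, check the pH and try 500 mM salt.

You should still have plenty for markers, so forget the pellet. You could even run a small IP6 reaction today and freeze the product. Next time, desalt straight into the storage buffer.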